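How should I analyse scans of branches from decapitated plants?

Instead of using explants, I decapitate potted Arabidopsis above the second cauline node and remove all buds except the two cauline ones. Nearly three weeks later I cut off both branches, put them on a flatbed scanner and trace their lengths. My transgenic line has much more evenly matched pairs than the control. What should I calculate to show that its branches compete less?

The usual approach is to divide the longer length by the sum and read values near 0.5 as weak competition, but this relative growth index ignores the order of growth. One branch may suppress the other, stop elongating, and then be caught up. Your scanner would record an even pair, and three weeks leaves plenty of time for that to happen.

Your scans are therefore ambiguous. Repeat the experiment, measuring both branches daily while they are still attached. For each plant, graph upper length against lower length and connect the days in order. Branches growing together follow the diagonal. Lasting dominance follows one axis. Branches taking turns follow an axis and then bend sharply toward the diagonal. For those plants, check against time whether the second started as the first slowed.

Compare how often each pattern occurs in the two lines. An excess of diagonal paths would support your claim, whereas bent paths fit strong inhibition followed by release. This behaviour is known from explants of certain Arabidopsis lines. Its frequency in potted plants is unknown, so you need the time course to find out.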